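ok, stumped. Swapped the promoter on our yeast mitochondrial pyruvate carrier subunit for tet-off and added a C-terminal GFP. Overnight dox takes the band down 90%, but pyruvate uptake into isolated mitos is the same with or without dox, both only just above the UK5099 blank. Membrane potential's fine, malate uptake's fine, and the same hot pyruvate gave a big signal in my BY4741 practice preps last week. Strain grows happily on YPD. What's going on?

Your carrier is probably already inactive without dox, and the GFP is my first suspect. Uptake is near the blank before knockdown, so there is nothing left to lose. YPD growth doesn't reassure, because MPC mutants grow well on it.

1. The tag may block function. These subunits are about half the size of GFP and must pair up, so a good band proves little. Rebuild untagged, or try a small tag and validate it.

2. The promoter may give the wrong level without dox. Compare the transcript with BY4741 by qPCR, and change promoter strength if it is far off. Sequence the ORF too.

3. The partner may be scarce. Mpc1 pairs with Mpc2 on glucose and Mpc3 on respiratory carbon, so match your practice growth conditions and check that the partner gene is intact.

To separate these, spot your strain, BY4741 and an mpc1 deletion on synthetic glucose medium lacking valine, with and without dox. Carrier mutants grow slowly there. Dropping leucine as well sharpens the test, but BY4741 needs a LEU2 plasmid for that. Include your strain carrying the untagged gene on a centromeric plasmid, and a tet-off version without GFP. If the latter grows well and slows only with dox, the tag was the culprit and you have your working strain.

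Before repeating the knockdown, confirm that its no-dox uptake matches a same-day BY4741 prep.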